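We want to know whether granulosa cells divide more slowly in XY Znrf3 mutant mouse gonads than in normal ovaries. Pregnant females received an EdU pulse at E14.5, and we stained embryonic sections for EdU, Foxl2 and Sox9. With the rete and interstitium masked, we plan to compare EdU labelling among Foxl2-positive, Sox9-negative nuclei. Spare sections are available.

Those nuclei include feminised supporting-like cells, which expand in these mutants and apparently spread beyond the rete. If they form a fraction f of the count, then, ignoring precursors:

Observed labelling = (1 − f) × granulosa labelling + f × supporting-like labelling.

Changing f can therefore mimic changed proliferation. To reduce f, co-stain for Pax8 and score positive cells separately. The Foxl2-rich supporting-like cells express the least Pax8, so set the threshold from negative-control background. This staining is unvalidated and no known marker cleanly separates the types, so the comparison remains provisional until single-cell RNA sequencing confirms the identities.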